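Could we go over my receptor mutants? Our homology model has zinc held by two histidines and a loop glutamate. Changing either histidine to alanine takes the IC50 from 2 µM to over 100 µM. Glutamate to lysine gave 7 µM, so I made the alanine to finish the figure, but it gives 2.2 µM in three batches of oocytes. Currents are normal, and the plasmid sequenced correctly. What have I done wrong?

Probably nothing. Your results say that the glutamate isn't an important zinc ligand. Alanine removes its carboxylate, and 2.2 versus 2 µM across three batches is effectively no change. Lysine also adds a positive charge and bulk, so its 3.5-fold shift is plausibly repulsion or distortion, neither of which requires contact with zinc. Both histidines remain well supported, and loops are often misplaced in homology models.

A silent alanine isn't decisive, since at some sites a neighbouring carboxylate or water substitutes, but that is less likely. Here is how I'd check and finish:

1. Keep both mutants in the figure. You can say that the histidines are required for high-affinity inhibition, while the glutamate is dispensable and its predicted contact is in doubt.
2. If you want the remaining ligands, check the model against any structures of your receptor or close relatives, ideally with zinc bound. Look for His, Cys, Asp and Glu within about 10 Å of the histidines, including on the adjacent subunit, and change each to alanine. Include candidates further away in uncertain loops.
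3. If there is an acidic neighbour in the loop, remove it both alone and together with the glutamate. A shift much larger in the double mutant would support compensation.
4. If the lysine effect matters to your argument, compare glutamine and arginine. A shift with arginine alone would favour a charge effect, though it wouldn't show coordination.

Should no further ligand appear, the two histidines are publishable as they stand, with the model redrawn to leave the other positions unassigned.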